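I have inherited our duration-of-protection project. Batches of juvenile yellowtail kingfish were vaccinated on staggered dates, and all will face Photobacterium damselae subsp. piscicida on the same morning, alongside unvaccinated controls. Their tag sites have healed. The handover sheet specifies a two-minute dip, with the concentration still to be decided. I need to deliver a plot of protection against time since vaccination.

I can't see protection fading unless controls die reliably. With healed skin, I expect scattered deaths even at 10⁷ CFU/mL, so titrating alone would probably waste fish. I'll seek approval to anesthetize them all and make a 1–2 mm tail cut right before dipping, which should tie mortality to dose, though it bypasses skin immunity. The evidence is slight, so I'll try 10⁴–10⁷ CFU/mL on cut and uncut spares, aiming for 60–80% mortality. Uninjured fish seldom catch this from companions, so I'll mix batches evenly across tanks and monitor spread with cut, sterile-bath fish.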